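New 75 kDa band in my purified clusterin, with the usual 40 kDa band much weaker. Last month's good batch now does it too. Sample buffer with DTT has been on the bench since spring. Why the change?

Your DTT has almost certainly oxidized. Secreted clusterin is a disulfide-linked heterodimer of 75 to 80 kDa that separates into chains of about 40 kDa only when reduced. The good batch changing too points to the buffer, so your protein is probably fine.

- Make new sample buffer with fresh DTT at 50 to 100 mM final, or use 5% beta-mercaptoethanol, and heat at 95 °C for five minutes.
- Run both batches in old and fresh buffer, leaving an empty lane between buffers because reductant diffuses. Fresh buffer should restore the 40 kDa band.
- If the upper band persists, try another bottle of reductant and check the heat block. A faint remnant may be uncleaved precursor.

Store 1 M DTT in single-use aliquots at -20 °C and add it on the day.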